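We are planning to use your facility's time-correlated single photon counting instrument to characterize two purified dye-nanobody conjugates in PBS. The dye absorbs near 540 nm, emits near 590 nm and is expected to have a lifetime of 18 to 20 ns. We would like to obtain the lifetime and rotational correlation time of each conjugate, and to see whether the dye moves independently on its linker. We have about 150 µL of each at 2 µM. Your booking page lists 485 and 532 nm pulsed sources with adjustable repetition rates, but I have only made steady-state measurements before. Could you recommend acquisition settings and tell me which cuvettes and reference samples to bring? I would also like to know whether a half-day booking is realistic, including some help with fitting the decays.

Yes, half a day is realistic, and you have enough material. Allow an hour for setup and references, 90 minutes for the conjugates and the rest for initial fitting.

Use the 532 nm source at 4 MHz, which leaves 250 ns for your long decay to finish between pulses. Collect at 590 nm through a 550 or 570 nm long-pass filter, with roughly 50 ps channels and the sample held at 20 °C. Keep detection below about 40,000 counts per second, or 1% of the pulse rate, to avoid pile-up.

With vertical excitation, record emission at the magic angle (54.7°) for the lifetime, then alternate vertical and horizontal emission for anisotropy. Aim for 10,000 peak counts for the lifetime and 20,000 to 30,000 in the vertical decay, which should take five to ten minutes per trace.

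Bring two quartz fluorescence microcuvettes, ideally 3 × 3 mm and holding about 50 µL, and check their window height against the holder beforehand. Start with 100 µL at 500 nM, spun for ten minutes at top speed to remove aggregates. Also bring your PBS as a blank and free dye at a similar concentration, whose rapid tumbling lets us determine the G factor by tail matching. We will need dilute Ludox for the instrument response, recorded at 532 nm without the filter, and rhodamine 6G in water (about 4 ns) makes a good lifetime check.

Fit the lifetime first, then both polarized decays together. A 15 kDa nanobody should have a correlation time of roughly 6 to 8 ns. Linker motion appears as an additional component, usually below 1 ns, or as a low initial anisotropy if it is too fast to resolve. Unconjugated dye looks very similar, so remove it by desalting or size exclusion before you come. If you have antigen, bring some, since binding should slow overall tumbling and make the two motions easier to separate.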